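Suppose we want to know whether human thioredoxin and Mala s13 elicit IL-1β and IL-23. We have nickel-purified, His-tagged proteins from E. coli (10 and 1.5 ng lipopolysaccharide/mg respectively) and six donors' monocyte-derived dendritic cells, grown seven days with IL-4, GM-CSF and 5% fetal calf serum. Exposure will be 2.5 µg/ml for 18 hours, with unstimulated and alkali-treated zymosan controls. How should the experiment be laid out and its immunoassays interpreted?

A dendritic cell in these wells meets the protein and its contaminants together, with serum helping to deliver lipopolysaccharide to TLR4. At 2.5 µg/ml protein, it sees 25 pg/ml lipopolysaccharide with thioredoxin and about 4 pg/ml with Mala s13. Fresh monocytes can respond to such traces, but after seven days in IL-4 and GM-CSF this cell has little surface CD14 and is less sensitive. Substantial IL-23 release generally takes roughly nanograms per millilitre, and IL-1β is harder still to elicit with lipopolysaccharide alone. Contamination is therefore unlikely to explain a strong response, although a marginal thioredoxin signal deserves comparison with a matched dose.

Over the first few hours, a stimulated cell transcribes the IL-23 subunits and pro-IL-1β. It then secretes IL-23, whereas IL-1β also needs processing and release. Both accumulate, so 18 hours is a sensible collection time. A dying cell could spill precursor that some immunoassays detect, but extensive death is unlikely at this protein dose, and a viability check covers it. Gentle harvesting and a short rest should leave the cells immature when exposure begins.

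The experiment can proceed as planned. Each donor's cells should be split at equal density among buffer-matched unstimulated wells, thioredoxin, Mala s13 and alkali-treated zymosan, with 25 pg/ml E. coli lipopolysaccharide as an inexpensive additional comparator. Cleared supernatants should be assayed for IL-1β and the IL-23 p19/p40 heterodimer, since p40 alone also reports IL-12, and compared within each donor. Zymosan confirms that the cells can respond through Dectin-1, and a negative protein result is informative only for a cytokine that this control induces. A consistent rise above both unstimulated and trace-lipopolysaccharide wells can reasonably be read as the protein eliciting that cytokine. IL-23 without IL-1β would suggest activation without sufficient IL-1β processing, while identifying the receptor would require separate blocking experiments.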